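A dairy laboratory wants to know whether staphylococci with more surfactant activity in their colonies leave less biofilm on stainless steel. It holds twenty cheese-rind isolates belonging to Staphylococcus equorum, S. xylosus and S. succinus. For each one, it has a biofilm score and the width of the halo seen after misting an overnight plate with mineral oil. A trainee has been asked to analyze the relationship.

**1. What matters most before any correlation is calculated?**

Measure how well an extract of each colony spreads as a drop, and use that as the measure of colony activity. A halo requires surfactant to cross agar, so it favors soluble, mobile molecules. Different species may make different surfactants, and an isolate whose product stays close to the cells could be scored as weak despite having the most active colony. That could hide a relationship with biofilm or create a misleading one. Extra halo replicates would carry the same bias.

**2. How should the trainee collect the measurements?**

Using at least three independent cultures per isolate, spot 5 µL onto two sets of 1.5% tryptic soy agar plates. Grow both for the same time at a suitable temperature. Mist one set with oil, photograph immediately, and measure from colony edge to halo edge.

Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds. Set 20 µL on flat Parafilm, photograph after one minute, and measure the diameter. Include water and 1% SDS as controls.

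Several refinements are sensible, though unvalidated. Match optical densities when colony sizes differ, include a nonproducer extract, and separate samples that plateau by twofold dilution. Express spreading as (sample − water) / (SDS − water).

**3. How do these values answer the biofilm question?**

Rank the isolates by each assay, allowing ties within replicate error, and plot spreading against halo width. Strong spreading with a small halo suggests retained surfactant. The reverse suggests surfactant that entered the agar or is too dilute in the extract. Retest such isolates and keep both values unaveraged. How often the assays disagree is unknown, so this plot is the check for this collection.

Then relate biofilm score to spreading, and analyze halos separately as surface reach. Count an isolate as inactive only if both assays are negative. Any association concerns recoverable activity, since neither assay gives concentration and water may leave very hydrophobic peptides behind.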